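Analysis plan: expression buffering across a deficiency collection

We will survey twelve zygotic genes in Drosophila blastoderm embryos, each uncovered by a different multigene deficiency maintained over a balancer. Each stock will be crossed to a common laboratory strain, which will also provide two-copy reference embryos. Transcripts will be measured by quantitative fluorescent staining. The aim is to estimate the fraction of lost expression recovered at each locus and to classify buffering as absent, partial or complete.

**Rationale.** A single cross per stock could misclassify a gene. At snail, the one-copy to two-copy ratio is approximately 0.25 greater with deficiency mothers than with deficiency fathers, enough to change the category. The maternal genotype is the most plausible cause. Our loci could show similar shifts, and reversing each cross is an inexpensive way to find out.

**Crosses.** Deficiency females will be mated to laboratory-strain males, and deficiency males to laboratory-strain females. The latter cross shares its maternal genotype with the reference. We will begin with the loci most important to our conclusions.

**Measurement.** Both crosses and the reference will be stage-matched, stained together and imaged identically. Genotyped two-copy siblings will be included to detect expression changes that do not require copy loss.

**Calculation.** For each locus and direction, R will be the mean one-copy signal divided by the mean reference signal. Recovery will be 2R − 1, so that 0.5 corresponds to no buffering and 1 to complete buffering. Intervals will come from independent collections. Before imaging, we will fix how closely the directions must agree for our categories to hold.

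**Follow-up.** Where the directions disagree, the paternal ratio will be our starting estimate. If a classification depends on it, we will measure a precise deletion of that gene, and a clearly different ratio under matched mothers would make us abandon the starting estimate. We will also test mothers carrying only the balancer. Raised expression in their embryos would turn us toward the balancer or its accompanying background, whereas normal expression would leave the deleted neighbors and the rest of the stock background as candidates.

**Reporting.** Loci whose directions agree will receive one classification. For all others, we will list both ratios and assign a provisional category from the paternal cross.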